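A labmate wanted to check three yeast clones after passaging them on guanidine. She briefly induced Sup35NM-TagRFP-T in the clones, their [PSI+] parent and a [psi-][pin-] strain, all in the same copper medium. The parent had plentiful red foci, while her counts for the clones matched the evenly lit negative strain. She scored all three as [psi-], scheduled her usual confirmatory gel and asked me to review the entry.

Her calls are sound. I would question a diffuse red image if it came from Sup35NM-mCherry, which can conceal [PSI+], most likely because its breakdown products stay soluble and fluorescent. She used TagRFP-T, however, which does reveal existing aggregates, as the parent showed in that very session. The lack of foci in her clones can therefore be taken at face value. She should keep the [psi-] scores and proceed with her planned semi-denaturing agarose gel for SDS-resistant Sup35. Repeating the microscopy with another tag is unnecessary.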